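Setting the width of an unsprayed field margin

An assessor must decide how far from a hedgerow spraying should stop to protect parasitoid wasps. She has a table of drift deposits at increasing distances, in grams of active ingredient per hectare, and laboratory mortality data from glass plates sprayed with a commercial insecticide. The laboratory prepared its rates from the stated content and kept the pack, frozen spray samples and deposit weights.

The margin depends on the rates the wasps actually received. An understrength pack inflates the apparently tolerable rate, making the margin too narrow, and sprayer calibration cannot detect this. Before consulting the drift table, assay three portions of the pack and the spray samples by validated chromatography, confirming storage stability with spiked controls. Recalculate each rate as measured concentration (g/L) × measured deposit (L/ha). Refit the mortality curve, apply the required safety factor, and choose the distance at which drift falls below the corrected threshold.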